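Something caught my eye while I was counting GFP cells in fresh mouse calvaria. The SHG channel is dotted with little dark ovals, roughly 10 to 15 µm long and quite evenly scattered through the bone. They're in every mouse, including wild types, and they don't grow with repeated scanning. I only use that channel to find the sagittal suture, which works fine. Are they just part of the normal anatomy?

Yes, those are almost certainly osteocyte lacunae, the small cavities that house the cells living inside bone. SHG comes from the fibrillar collagen in the matrix, so each cavity shows up as a dark oval against a bright background. The size, even spacing and presence in wild types all fit, and laser damage would tend to appear or enlarge where you had been scanning.

You don't need to change anything, but a few points may be useful while counting:

- If your reporter is expressed in osteocytes, you may see GFP cells sitting inside the ovals. Decide whether these belong in your count, and apply the same rule to every mouse.
- An oval without GFP isn't necessarily empty, since an unlabeled osteocyte is invisible in SHG.
- Larger dark channels and irregular spaces are usually blood vessel canals and marrow cavities, which are also normal.

If you ever want to confirm it for a figure, stain a spare fixed, permeabilized piece with DAPI and take a z-stack at 1 to 2 µm steps. Most ovals should contain a single nucleus. Otherwise, carry on using the channel to find the suture as you have been.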